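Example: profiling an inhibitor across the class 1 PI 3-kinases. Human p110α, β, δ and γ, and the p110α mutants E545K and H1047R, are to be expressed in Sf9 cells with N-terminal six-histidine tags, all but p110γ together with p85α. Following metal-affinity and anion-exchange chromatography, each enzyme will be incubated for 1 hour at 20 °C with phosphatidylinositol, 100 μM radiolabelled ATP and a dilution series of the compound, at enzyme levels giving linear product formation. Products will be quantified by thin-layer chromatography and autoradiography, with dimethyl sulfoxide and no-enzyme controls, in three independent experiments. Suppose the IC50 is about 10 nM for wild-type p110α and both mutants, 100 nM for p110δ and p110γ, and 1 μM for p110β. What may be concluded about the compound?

The compound appears to be a potent p110α inhibitor, about 10-fold selective over p110δ and p110γ and 100-fold over p110β, with no preference for either mutant.

Could the histidine tag have produced this pattern? An N-terminal addition can affect p110 basal activity, but each IC50 is measured against the same enzyme's own solvent control, so a change in turnover largely cancels. To mislead, the tag would have to shift inhibitor or ATP affinity many-fold, and differently between isoforms. All six enzymes carry the same short tag at the opposite end of the sequence from the kinase domain, outside the ATP pocket, making it an implausible source of 10- to 100-fold differences.

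The straightforward reading holds. In this biochemical assay at 100 μM ATP, the compound preferentially inhibits p110α and retains full potency against E545K and H1047R, without being mutant-selective. Assuming ordinary inhibition curves, 100 nM would inhibit p110α by roughly 90%, p110δ and p110γ by half, and p110β by only about 10%.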